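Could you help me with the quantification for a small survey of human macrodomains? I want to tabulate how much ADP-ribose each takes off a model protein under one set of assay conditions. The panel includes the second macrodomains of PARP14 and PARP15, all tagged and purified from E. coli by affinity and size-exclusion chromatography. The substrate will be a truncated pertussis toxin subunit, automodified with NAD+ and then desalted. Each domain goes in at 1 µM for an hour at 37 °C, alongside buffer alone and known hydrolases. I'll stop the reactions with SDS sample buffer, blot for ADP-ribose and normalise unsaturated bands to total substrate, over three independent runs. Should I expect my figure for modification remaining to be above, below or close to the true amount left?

The second macrodomains of PARP14 and PARP15 are mainly ADP-ribose binders, so you might wonder whether 1 µM could exaggerate any apparent activity. That is an ordinary concentration for these slow enzymes, however, and every domain gets the same dose. Concentration would matter if you were claiming catalytic efficiency or a cellular role, but any removal at 1 µM is still real removal under your stated conditions. Binding alone won't hide the signal, because SDS denatures the macrodomain and the gel separates it from the substrate. Buffer alone accounts for spontaneous loss, and normalising unsaturated bands corrects for loading. Expect your figure to be close to the true amount left.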